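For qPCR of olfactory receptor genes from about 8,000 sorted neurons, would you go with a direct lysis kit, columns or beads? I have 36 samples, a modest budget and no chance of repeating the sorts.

I'd use micro-scale columns, starting with RNeasy Plus Micro, whose DNA-binding column usually leaves only traces at low input. Olfactory receptor coding regions generally sit in a single exon, and each receptor is expressed by very few neurons in a mixed population, while every cell carries its gene. Genomic DNA can therefore easily outweigh the real signal, and a kit's bundled DNase doesn't guarantee its removal.

Sort into 350 µl of lysis buffer with reducing agent, vortex, and freeze at −80°C. If the sort adds much volume, scale up the buffer and ethanol. Extract in batches of about twelve with your groups mixed, and elute in 14 µl. Expect nanograms, so skip the NanoDrop.

Reverse transcribe about two thirds, keeping the rest for no-RT controls and a retry. Test every sample without RT using a receptor assay, and if it comes within five cycles of your signal, treat the remaining RNA with a heat-labile DNase and retest. Check primer specificity too, as receptor paralogues are very similar.

Beads with DNase are often cheaper, and fine if your lab already uses them routinely and they pass the same checks. Direct lysis is best for hundreds of cells, but at 8,000, sheath carryover and incomplete DNA removal make it riskier.

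Before touching the real samples, rehearse everything on 8,000 spare dissociated cells, since DNA removal may vary with tissue. Include a no-RT assay for a multicopy repeat, which catches DNA that receptor assays miss. A weak repeat signal alone means traces, but if a receptor also amplifies, digest all samples before RT. If receptor Cqs exceed about 32, or your panel is large, add 10 to 14 cycles of targeted preamplification, including the no-RT controls.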